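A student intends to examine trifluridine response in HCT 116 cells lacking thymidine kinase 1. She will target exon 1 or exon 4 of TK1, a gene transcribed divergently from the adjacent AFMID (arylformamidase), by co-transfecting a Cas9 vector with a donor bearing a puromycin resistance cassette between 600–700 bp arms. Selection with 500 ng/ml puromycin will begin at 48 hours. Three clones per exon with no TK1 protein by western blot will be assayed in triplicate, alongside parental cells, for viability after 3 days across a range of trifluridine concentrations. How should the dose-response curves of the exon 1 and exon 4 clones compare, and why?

Exon 1 lies close to the promoter region shared with AFMID, so a cassette there could alter AFMID expression more readily than one in exon 4. To separate the curves, however, that change would have to affect trifluridine response. AFMID acts in tryptophan breakdown and has no established role in handling this drug, whereas TK1 performs its essential first phosphorylation.

Both sets of clones lack TK1 protein, so both will activate very little trifluridine and incorporate little into DNA. Their curves should roughly overlap, allowing for ordinary clonal variation, and lie far to the right of the parental curve, with much higher IC50s and viability falling only at high concentrations.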